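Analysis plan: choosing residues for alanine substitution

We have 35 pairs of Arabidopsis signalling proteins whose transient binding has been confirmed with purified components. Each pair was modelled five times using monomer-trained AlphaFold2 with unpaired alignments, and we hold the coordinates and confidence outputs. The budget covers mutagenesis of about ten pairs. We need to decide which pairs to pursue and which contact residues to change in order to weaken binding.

Contacts read from a wrong pose would waste the mutants, so we will first screen the pooled models by interface energy after constrained relaxation. AlphaFold's confidence is less effective at telling roughly correct poses from wrong ones, whose chains often fold well but barely touch.

1. Every model will undergo Rosetta FastRelax, with backbone and side chains constrained to their starting coordinates and constraint ramping off. This stops clashes from dominating the score.
2. InterfaceAnalyzer will supply the REF15 cross-interface energy. Models at roughly −16 Rosetta units or lower will count as probably correct.
3. Among these, we will favour models whose pLDDT averages above about 84 over residues within 4 Å of the partner. Middling confidence alone will not exclude a model.
4. Substitutions will target residues buried at accepted interfaces. Where a pair's accepted poses disagree, we will test both, since the best score for ranking within a pair is unsettled.

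Other laboratories report mixed results with energy scoring. Before ordering primers, we will compare it with confidence on similar solved complexes and adjust the cutoff.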